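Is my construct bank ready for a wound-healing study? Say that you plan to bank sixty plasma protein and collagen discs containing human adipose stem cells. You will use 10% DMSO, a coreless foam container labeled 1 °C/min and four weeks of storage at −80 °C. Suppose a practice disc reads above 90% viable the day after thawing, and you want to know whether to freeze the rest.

**Likely problem.** That reading cannot establish recovery. Coreless foam can cool in about a third of the time that a cored container takes. Discs from the faster container look equally viable at first, but by 96 hours expect about triple the dead fraction and a quarter of the IL-8. Even then, roughly nine cells in ten are alive.

**Check.** Record the temperature of a medium-filled vial among a full load. If repeated runs take about half an hour or a little more from −10 to −40 °C, proceed to a pilot. If they are much quicker, divide one pilot batch between your container and a slower one, because the poorer recovery could reflect batches instead of cooling.

At 24 and 96 hours, measure dead fraction, cell numbers and IL-8 against unfrozen discs from that batch. Correct counts for gel shrinkage.

**Action.** Switch if the slower container does better, and keep yours if both do well. If neither does, review storage temperature and cryoprotectant. Bank the sixty discs once death holds steady, numbers rise and IL-8 accumulates.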